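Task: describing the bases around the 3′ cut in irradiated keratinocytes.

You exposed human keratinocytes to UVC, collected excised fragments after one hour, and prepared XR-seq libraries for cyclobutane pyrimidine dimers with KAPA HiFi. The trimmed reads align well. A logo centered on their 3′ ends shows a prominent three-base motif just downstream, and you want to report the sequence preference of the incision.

First check: Compare the motif with the start of your 3′ adapter.

Likely cause: KAPA HiFi can amplify fragments that never received that adapter, because the primer anneals to similar bases within the insert. The trimmer deletes those bases. The read still aligns, but stops three or more nucleotides early, with the deleted bases posing as a downstream motif.

Diagnosis: Align with mismatches allowed and fetch the three reference bases past each 3′ end, respecting strand. For each read length, divide the fraction matching the adapter's first three bases by the product of their background frequencies. Enrichment concentrated around 20–24 nucleotides suggests mispriming. Without enrichment, skip filtering.

Remedy: Discard matching reads at every length, and exclude matching background sites. Do not extend the reads, since their true ends are unknown. A length cutoff fails because genuine and shortened products overlap.

Verification: Among reads whose only mismatch is cytosine to thymine, mismatches 1–3 nucleotides from the 3′ end should become rarer. Rebuild the logo, remembering that your filter explains the missing triplet.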